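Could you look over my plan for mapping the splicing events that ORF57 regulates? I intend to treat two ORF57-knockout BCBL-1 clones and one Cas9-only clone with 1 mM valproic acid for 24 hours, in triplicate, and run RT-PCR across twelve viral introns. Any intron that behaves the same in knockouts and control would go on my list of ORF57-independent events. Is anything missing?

Yes, add parental BCBL-1. Induced Cas9-only clones make much less ORF57 than their parent, although they still support lytic replication. You can see real changes of about twofold against them, but I have a suspicion that less sensitive introns could slip past you.

Induce all the cultures together. Blot ORF57 and an induction marker, with serial dilutions of parental lysate as your scale. Run the twelve introns and several established targets in every culture, since one responder says little about the others. Report spliced/(spliced + unspliced), because raw signal also follows transcript abundance.

Suppose your control is low and only the parent splices differently from the knockouts. I would suspect dosage, and my first try would be graded ORF57 rescue up to the parental level. If splicing follows dose, change to a control near that level.

If all three splice alike, or the control has parental protein levels, try acute depletion in the parent. The blot cannot show compensation, which is my bet for why K8 keeps splicing in knockouts. Keep unchanged introns off your list until these checks agree.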